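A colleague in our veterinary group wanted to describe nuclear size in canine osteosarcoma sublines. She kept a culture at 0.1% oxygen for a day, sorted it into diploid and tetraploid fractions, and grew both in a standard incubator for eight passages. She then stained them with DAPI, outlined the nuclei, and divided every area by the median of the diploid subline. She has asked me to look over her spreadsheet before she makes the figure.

Cells that sort as diploid after severe hypoxia can develop enlarged nuclei over later passages, approaching their tetraploid siblings, while never-hypoxic diploids stay unchanged. Her denominator may therefore have grown, hiding most of the enlargement. I would recalculate each value as log2(area / reference median), using never-hypoxic sorted diploids at passage eight, or unexposed parental cells if those are unavailable. She should also recheck every fraction's DNA content at that passage. The evidence comes from one human line, so she should compare early and late images to see whether her dog cells drifted.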